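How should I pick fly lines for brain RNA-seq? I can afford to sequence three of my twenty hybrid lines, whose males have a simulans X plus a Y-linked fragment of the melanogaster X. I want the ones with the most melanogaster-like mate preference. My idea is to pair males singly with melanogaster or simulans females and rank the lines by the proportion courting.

That ranking could miss your best lines, because these males can shift in preference yet still reject melanogaster females. Pilot F1 females (melanogaster LHM × simulans Lhr) alongside LHM and simulans females. If males ignore LHM but sometimes court F1, test every line with F1 and simulans. Compare those two proportions within each line, since carriers generally court less than fragment-free controls, and weak simulans courtship alone can mislead. Shortlist lines that favor F1 after multiple-test correction, and sequence first those backed by an independent, overlapping fragment.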